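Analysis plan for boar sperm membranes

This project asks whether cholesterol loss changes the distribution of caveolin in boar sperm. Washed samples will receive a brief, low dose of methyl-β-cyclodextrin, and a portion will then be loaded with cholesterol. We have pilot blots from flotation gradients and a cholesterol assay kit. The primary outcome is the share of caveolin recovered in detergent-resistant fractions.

A quick reading would mistake restored flotation for proof of cholesterol loss, or a flat cholesterol value for failed treatment. Gentle extraction can shift proteins and reduce the phosphatidylcholine and sphingolipid shares without visibly lowering bulk cholesterol. Loading may reverse the shift anyway.

We will therefore split at least three independent ejaculates into vehicle, treated, add-back and time-matched recovery portions. Membranes prepared without detergent will be assayed for protein, cholesterol, phosphatidylcholine and sphingolipids. Fractional loss will be 1 − treated/vehicle, calculated per milligram of protein because percentages of total lipid move whenever any class changes. Gradients will proceed at the planned dose even if cholesterol holds steady.

We will consider cholesterol loss a supported cause only if no other measured class declines and loading normalizes both cholesterol and flotation. Broader losses will be reported as a cyclodextrin-sensitive effect, with any reversal noted. Cholesterol overshoot or persistent deficits in other lipids will flag possible compensation. Findings differ between laboratories, so the analyst must establish the extraction pattern in these sperm.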